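A quick look at a gel can award a chemical probe to the wrong protein. Rabeprazole-type probes attach to zinc-bound cysteines through a bond that other thiols can attack, so the label may pass to a neighbouring subunit. The real target then looks faint, while its partner appears to have reacted.

The difficulty is a general one. If a label can move between attachment and measurement, its final position reflects everything that happened in the interval.

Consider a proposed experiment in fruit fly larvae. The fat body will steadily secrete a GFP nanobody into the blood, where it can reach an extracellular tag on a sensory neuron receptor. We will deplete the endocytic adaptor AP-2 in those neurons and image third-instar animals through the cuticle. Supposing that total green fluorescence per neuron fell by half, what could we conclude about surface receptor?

The interval here lasts days. Binding at the membrane corresponds to the probe's first reaction, and transport into endosomes to its relocation. If endosomes hold most of the glow, cutting off their supply could dim the neuron even as surface receptor rises. Unlike the chemist, who can cap the offending thiols, we cannot simply prevent the movement, because it is what we are studying.

Dimming alone would therefore establish no surface loss. A continuously supplied nanobody reports earlier exposure as well as current residence. Internal signal probably dominates for one receptor in worm neurons, but in flies that remains a suspicion. To test it, sum punctate and diffuse green separately in control larvae, and check the puncta against AP-2 and the late endosome marker Rab7. Add a red cytoplasmic tag to monitor receptor expression. If endosomal green dominates, expression holds, and depletion lowers puncta per micron too, favour reduced uptake.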